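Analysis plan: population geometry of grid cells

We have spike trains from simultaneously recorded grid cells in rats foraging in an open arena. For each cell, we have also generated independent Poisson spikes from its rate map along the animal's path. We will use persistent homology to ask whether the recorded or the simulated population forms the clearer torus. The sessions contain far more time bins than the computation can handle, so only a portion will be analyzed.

Recorded grid cells show their torus in the most active population vectors and largely lose it under random sampling, whereas non-oscillating Poisson cells do the opposite. Either rule alone could therefore decide our answer. Our main analysis will take two equally sized subsets from each dataset's movement periods, one with the highest mean activity and one random, and process them identically. A control simulation, with all rates multiplied by one shared oscillation, will receive both treatments and should behave like the recording. We will report all six combinations, including any reversal in ranking.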